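Partial inhibition after chemically treating a transporter is easily misread as showing that the modified protein still works. If the reactive site faces into the cell, many copies may simply be untouched until detergent admits more reagent.

An unstained insect gland invites a similar mistake. Its cavity may hold lipid that the dye reaches only once the wall is pierced. Either way, an obstacle to the reagent is mistaken for a property of the target.

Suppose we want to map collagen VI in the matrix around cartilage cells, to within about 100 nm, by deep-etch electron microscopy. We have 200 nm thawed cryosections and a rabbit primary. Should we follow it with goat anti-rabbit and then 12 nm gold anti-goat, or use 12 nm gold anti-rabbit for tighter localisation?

The parts line up as follows.

- The gold, like the inhibitor or dye, has to get in.
- The matrix, like the membrane or wall, may stop it.
- The collagen, like the reactive site or lipid, could be largely missed.

In kidney basement membrane, gold secondaries can label sparsely despite strong fluorescence, probably because of their bulk. Cartilage may behave likewise.

Detergent won't open a cross-linked protein mesh, so choose three layers. The unconjugated bridge may offer gold more reachable sites, and its added 10–15 nm is tolerable here. Block with IgG-free BSA, try the bridge for two to three hours after the primary, wash, and apply gold at about 1:15 for two hours. Confirm any gain against two-layer, no-primary and no-bridge sections.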